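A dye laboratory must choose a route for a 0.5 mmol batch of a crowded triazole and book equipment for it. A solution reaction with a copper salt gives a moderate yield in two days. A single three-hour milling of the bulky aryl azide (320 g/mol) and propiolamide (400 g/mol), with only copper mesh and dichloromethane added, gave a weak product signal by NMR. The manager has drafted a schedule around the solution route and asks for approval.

Question 1. Do these data justify the schedule?

Answer. They do not yet justify it, because the milling run was short and lacked sodium ascorbate. Leaving out a reductant feels logical when the metal has to be oxidized to Cu(I). With bulky partners, however, ascorbate can roughly triple the early yield, and extending the run to 6–8 h can turn a poor reaction into a useful one. The laboratory may be discarding its better route.

Question 2. What experiment should decide the matter?

Answer. First check the azide's thermal and impact stability and remove leftover sodium azide, which gives explosive products with copper or dichloromethane. Wash the mesh in 1 M HCl, water and acetone, then dry it and cut it into 5 mm squares.

Place 10 mg alkyne (0.025 mmol), 12 mg azide (1.5 equiv), 5 mg sodium ascorbate (1.0 equiv) and 80 mg mesh in a 1.5 mL steel jar with five 3 mm balls. Add 25 µL dichloromethane, or about 0.23 µL per milligram of all solids. Prepare a twin without ascorbate.

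Run both at 30 Hz, quantifying by NMR with an internal standard at 3, 6 and 8 h, and longer if conversion is still growing. Look for etched mesh as a hint of activation. Recover the mixture in dichloromethane, wash with 1 M HCl, water and brine, and purify by chromatography. Choose the route using that yield and time.

Question 3. If milling wins, what should be booked?

Answer. Book full days on the mill and a larger, shielded jar. Linear scaling calls for 0.75 mmol azide, 99 mg ascorbate, about 1.6 g mesh and 0.5 mL liquid. That scale is untested, and even the milligram evidence is sparse, so allow for several gradual increases with a fresh time course at each.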